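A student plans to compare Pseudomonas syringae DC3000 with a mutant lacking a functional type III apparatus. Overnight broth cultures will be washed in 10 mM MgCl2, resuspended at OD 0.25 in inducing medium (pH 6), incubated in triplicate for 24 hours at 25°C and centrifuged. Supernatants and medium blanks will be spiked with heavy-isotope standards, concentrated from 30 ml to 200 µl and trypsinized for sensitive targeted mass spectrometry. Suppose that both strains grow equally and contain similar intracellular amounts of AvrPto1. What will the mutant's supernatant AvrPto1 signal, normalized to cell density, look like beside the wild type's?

Let's start with what a supernatant secretion assay takes for granted. It was built around Gram-negative bacteria that export proteins into broth, and it needs three things: the apparatus must fire without a host, the exported protein must stay in the liquid, and the cells must remain mostly intact. DC3000 meets the first two reasonably well. Acidic minimal medium at moderate temperature induces its type III system, and AvrPto1 is a small effector that is released under such conditions.

The third deserves a closer look, because we incubate for 24 hours, concentrate 150-fold and use a very sensitive detector. Any cell that bursts contributes AvrPto1, and the mutant has just as much inside to spill. The heavy standards correct for measurement losses, but they cannot tell us how the protein got out.

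So how much lysis would erase the difference? Suppose, roughly, that the wild type exports a tenth of its AvrPto1 and that 1% of the cells in each culture lyse. We would compare 11 units with 1. To shrink that to twofold, lysis would have to release as much as secretion does. Do we have a reason to expect that? The magnesium wash stabilizes the outer membrane, pH 6 and 25°C are mild for this organism, and ordinary centrifugation does not break it open. Equal growth also argues against an unusually fragile mutant. Leakage should therefore set a low background in both strains, and we could measure it by including a peptide from an abundant cytoplasmic protein.

We should expect the mutant's normalized AvrPto1 signal to be much lower than the wild type's, roughly severalfold to tens of times lower, though probably still above the medium blank. With equal intracellular pools, that gap reflects type III secretion, and the residual signal is most likely slight leakage.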